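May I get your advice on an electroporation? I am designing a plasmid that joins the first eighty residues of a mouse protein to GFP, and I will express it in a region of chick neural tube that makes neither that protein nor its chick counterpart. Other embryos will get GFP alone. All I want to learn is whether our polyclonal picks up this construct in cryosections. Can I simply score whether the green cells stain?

An antibody can stain a fusion carrying part of its target, whether or not the cell makes the native protein. That undermines overlap when someone uses it to argue that a reporter marks the right cells, since the reporter supplies both signals. You are building the fusion on purpose, in tissue without the native protein, and asking only whether it is detected. Overlap is exactly the readout you need.

Process fusion and GFP-only embryos in the same batch. Apply your polyclonal with a secondary well separated spectrally from GFP, and image GFP by its own fluorescence. Keep acquisition settings constant, and use the unelectroporated side to define background. Then count the green cells and calculate the fraction with antibody signal above that background in each group.

You need no independent cell-type marker, because you are making no claim about cell identity. If staining follows the fusion-expressing cells while their untransfected neighbors and the GFP-only cells stay at background, conclude that your polyclonal detects the construct and go ahead with it.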